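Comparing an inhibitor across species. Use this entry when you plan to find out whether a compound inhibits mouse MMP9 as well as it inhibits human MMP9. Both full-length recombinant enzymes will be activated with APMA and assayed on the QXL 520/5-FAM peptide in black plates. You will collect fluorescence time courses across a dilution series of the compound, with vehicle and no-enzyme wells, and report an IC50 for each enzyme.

Both enzymes cleave this peptide, so the standard procedure applies. The substrate on which active mouse MMP9 can look dead is human DQ-collagen IV, at about 1 nM enzyme, and it plays no part here.

1. Incubate each enzyme with APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride and 0.05% Brij-35, because the full-length protein is supplied in a latent form.
2. Dispense human MMP9 to a final 0.06 nM and mouse MMP9 to a final 0.15 nM. These doses give workable rates.
3. Add the compound series, keeping the solvent level constant so that it affects every well alike.
4. Start with 20 µM peptide and read at 37°C and 494/521 nm. Use the linear slopes, since later flattening understates the rate.
5. Calculate percent inhibition as 100 × [1 − (inhibited − blank) / (uninhibited − blank)]. Use each enzyme's own vehicle wells, because the two uninhibited rates need not match.
6. Fit both curves and report the IC50 values side by side.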